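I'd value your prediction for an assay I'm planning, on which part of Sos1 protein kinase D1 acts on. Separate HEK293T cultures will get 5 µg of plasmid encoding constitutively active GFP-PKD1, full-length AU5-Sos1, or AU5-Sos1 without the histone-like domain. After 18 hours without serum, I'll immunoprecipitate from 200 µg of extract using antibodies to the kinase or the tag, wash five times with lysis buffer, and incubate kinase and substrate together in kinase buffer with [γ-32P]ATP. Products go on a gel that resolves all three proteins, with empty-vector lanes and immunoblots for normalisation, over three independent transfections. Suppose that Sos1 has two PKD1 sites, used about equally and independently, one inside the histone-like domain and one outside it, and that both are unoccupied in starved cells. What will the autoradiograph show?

The immune-complex kinase assay was developed with a bead-bound kinase and a soluble, purified substrate. It relies on the substrate bringing no significant kinase activity of its own and being able to reach the enzyme. Both assumptions deserve attention when the substrate is also an immunoprecipitate.

Sos1 can be phosphorylated by ERK and RSK, and traces of cellular kinases could accompany it. To obscure a twofold difference, however, they would have to contribute labelling comparable to that from overexpressed, constitutively active PKD1. Serum starvation lowers their activity and five washes remove most loosely bound protein, so a faint background is more likely. Sos1 incubated with the empty-vector precipitate measures that background directly.

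Access is the other consideration. Proteins held on separate beads meet inefficiently, so labelling depends largely on material released during incubation and may be weak. This should affect both Sos1 constructs similarly, since they share the same tag and capture method, and 32P can detect very low fractional phosphorylation. It therefore threatens intensity more than the ratio. Keeping the beads suspended helps, and eluting Sos1 with AU5 peptide is the remedy if the signal is poor.

The autoradiograph should show labelled full-length Sos1 at roughly 150–170 kDa and a labelled deletion protein running about 20 kDa lower, with approximately half the signal per mole after background subtraction and immunoblot normalisation. Because the sites are independent and initially empty, that ratio should hold whether or not the reaction approaches completion. Autophosphorylated GFP-PKD1 will give a separate, probably stronger band at around 140 kDa wherever the kinase is present, while lanes lacking it should show little Sos1 labelling. Deleting the histone-like domain will thus reduce phosphorylation by about half without abolishing it.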